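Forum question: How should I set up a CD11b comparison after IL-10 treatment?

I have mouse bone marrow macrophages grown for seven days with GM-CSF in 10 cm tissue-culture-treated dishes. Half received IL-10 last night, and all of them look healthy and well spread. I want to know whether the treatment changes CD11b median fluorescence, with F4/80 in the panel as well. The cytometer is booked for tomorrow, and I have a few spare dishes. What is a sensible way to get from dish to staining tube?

Best answer: CD11b fluorescence reports only the antigen that survives harvesting. Your cells grip treated plastic so tightly that you will be tempted to leave them in Accutase at 37°C. That lowers CD11b staining, probably by proteolysis, and about half will need scraping anyway. Treated and control cells may also lose different amounts.

Rinse with calcium- and magnesium-free PBS, add 4 mL of room-temperature Accutase, and time ten minutes on the bench. Do not add heat or time, however many cells remain stuck. Pipette the loose ones into cold medium with 10% serum, gently scrape the rest into cold PBS, and pool them. Spin at 300 × g for ten minutes, wash, and stain with a viability dye included.

The evidence for this timing is limited, so harvest your spare dishes using EDTA on ice for 15 minutes, then scraping. For each marker, divide Accutase intensity by EDTA intensity in matched live gates. If the ratio falls below one by more than replicate variation, digest for less time or use EDTA. Compare viability and subsets too, and avoid trypsin, which strongly reduces F4/80.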